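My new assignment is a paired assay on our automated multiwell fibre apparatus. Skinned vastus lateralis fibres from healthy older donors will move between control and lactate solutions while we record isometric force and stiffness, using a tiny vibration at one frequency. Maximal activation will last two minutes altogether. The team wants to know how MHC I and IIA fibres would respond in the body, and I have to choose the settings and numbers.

Most people would begin by cooling the wells or preparing several times more fast fibres. I should need neither, since heat damage seems to depend on attachment and movement, and my contractions are brief and nearly motionless.

I will clip onto glutaraldehyde-fixed ends, activate once at 15°C, warm the relaxed fibre to 37°C and limit vibration to 0.05% of length. Expecting about 5% losses, I will test n/0.95 of each type to keep n. Survival on this apparatus is unverified, so I will count early fibres losing over 10% of their tension.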